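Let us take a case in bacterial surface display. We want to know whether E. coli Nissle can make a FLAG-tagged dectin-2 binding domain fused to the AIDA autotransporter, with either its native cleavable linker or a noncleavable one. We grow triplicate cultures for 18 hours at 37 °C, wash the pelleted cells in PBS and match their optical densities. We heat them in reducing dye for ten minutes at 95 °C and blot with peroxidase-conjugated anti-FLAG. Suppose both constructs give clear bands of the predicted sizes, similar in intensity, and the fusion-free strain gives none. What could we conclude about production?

We would read this as showing that Nissle makes both fusions, since the bands have the predicted sizes and the fusion-free strain is blank. We might wonder whether the cleavable construct sheds some tagged domain into the medium that we discard. Such loss could hide a product, but it could not create a band, and here both bands are clear. Cleaved AIDA passengers also tend to remain attached noncovalently, and the noncleavable version, which should shed little, gives a similar signal. At most, we would be somewhat underestimating a protein we have already detected. Our reading therefore holds: Nissle produces both constructs, with similar amounts associated with the cells at 18 hours.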